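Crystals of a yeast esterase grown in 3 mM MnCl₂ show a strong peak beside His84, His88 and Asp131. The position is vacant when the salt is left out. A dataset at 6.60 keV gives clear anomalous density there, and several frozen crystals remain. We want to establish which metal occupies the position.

Diffraction averages over many molecules, and some may hold stray, tighter-binding zinc. The sulfur-normalized signal, A = f″(S) × site peak / mean sulfur peak, therefore sums over occupancies q:

A ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn).

Crossing an edge raises only that element's f″, by about 3.4 electrons, so its occupancy is roughly ΔA/3.4. Zinc cancels out of the difference between 6.50 and 6.60 keV, which thus cannot exclude it. Measure the same crystal at 9.60 and 9.70 keV too, where f″(S) is 0.4 instead of 0.8, and bracket any other metal's edge that fluorescence suggests. Two jumps mean a mixture.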